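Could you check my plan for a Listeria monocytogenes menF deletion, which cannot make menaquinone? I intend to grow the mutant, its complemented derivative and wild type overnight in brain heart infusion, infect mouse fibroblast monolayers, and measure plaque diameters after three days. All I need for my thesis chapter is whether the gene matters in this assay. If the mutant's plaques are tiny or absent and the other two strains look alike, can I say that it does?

Yes, and your broth overnights are fine. Rich-broth preculture misleads when a few hours of normal growth are read as showing that synthesis is unnecessary. This mutant does grow normally for that long in macrophages, unless it was first limited for menaquinone. Your assay lasts three days, however, and menF mutants are severely attenuated in plaque assays without any depletion. A clear defect answers your question. Infect with matched viable counts, express plaque diameters relative to wild type, and report that menF matters if the deletion impairs plaquing and complementation restores it.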